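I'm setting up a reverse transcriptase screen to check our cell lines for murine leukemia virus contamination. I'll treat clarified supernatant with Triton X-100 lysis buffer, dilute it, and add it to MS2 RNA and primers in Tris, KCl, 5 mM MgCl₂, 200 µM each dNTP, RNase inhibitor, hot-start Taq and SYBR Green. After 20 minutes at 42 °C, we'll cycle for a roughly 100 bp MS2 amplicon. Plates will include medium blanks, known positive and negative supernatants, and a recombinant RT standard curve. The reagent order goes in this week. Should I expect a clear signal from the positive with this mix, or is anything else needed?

The SYBR signal registers double-stranded DNA, and you want it to mean virus in the supernatant. For that to hold, particles must release active reverse transcriptase, the enzyme must copy MS2 RNA in this buffer, and Taq must amplify the copy. Triton opens the viral envelope without denaturing the enzyme, and the dilution reduces both detergent and inhibitors from the medium. The RNase inhibitor protects the template from nucleases carried in with the sample.

The step most open to doubt is whether MLV reverse transcriptase works in what is essentially a PCR buffer. It prefers manganese on the homopolymer templates used in some RT assays, which might make a magnesium-only mix look wrong. But MS2 is a natural, mixed-sequence RNA, and ordinary cDNA synthesis with Moloney MLV enzyme runs on such templates in Tris, KCl and a few millimolar magnesium. Your dNTPs total 0.8 mM and bind roughly that much magnesium, leaving about 4 mM free. A temperature of 42 °C is within the enzyme's working range, and 20 minutes is ample for 100 bases. Even somewhat suboptimal activity would leave plenty of cDNA from a productively infected culture, so manganese has no problem to solve here.

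Signal could also arise without virus. Taq has weak reverse transcriptase activity of its own, but the hot start holds it inactive during the incubation, and the medium blanks would reveal any reagent background. Cellular polymerases released by dying cells can contribute a little, which clarification limits and the negative supernatant helps you gauge. The recombinant curve shows whether the chemistry works, while the known positive tests lysis and detection in real medium. Those controls already cover the steps between a particle and a fluorescence curve.

You should expect the positive to cross threshold well ahead of the negatives. Place the order for the mix as written.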